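On a quick reading, I'd have taken a malaria parasite glowing with QUMA-1 to be full of four-stranded RNA. That's what the dye marks in human cells. In fixed parasites, though, much of the signal is DNA, as digesting the DNA reveals.

I'd also have misread Defa4-Cre deletion of Atoh1 as removing only intestinal Paneth cells. Older mice lose other secretory lineages too, possibly through rare recombined stem cells. The mechanisms differ, but both times I'd have carried a claim of specificity beyond where it was established.

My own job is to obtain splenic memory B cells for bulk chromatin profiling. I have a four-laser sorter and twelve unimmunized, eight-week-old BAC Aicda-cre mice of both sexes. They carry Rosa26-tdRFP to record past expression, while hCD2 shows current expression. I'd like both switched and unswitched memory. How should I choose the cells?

Taking everything RFP⁺hCD2⁻ would make the same leap, letting one marker vouch for whatever it catches. My equivalent of parasite DNA, or the extra gut lineages, is naive B cells whose precursors briefly made Cre. A CD93 exclusion won't touch them once they mature. At this age they could be most of the red cells, and I'd publish their chromatin as memory chromatin.

Since other labs get mixed results, I'll first check transitional T2 labeling in our colony. If it approaches the mature-cell percentage, red alone tells me little. I'll use mature, non-germinal-center RFP⁺hCD2⁻ cells only as a parent gate. From it I'll sort IgM⁻IgD⁻ switched cells and, after excluding marginal zone cells, a separate tube of IgM⁺ cells bearing CD73, CD80 or PD-L2. I'll pool spleens as necessary and report that memory lacking those markers is lost.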